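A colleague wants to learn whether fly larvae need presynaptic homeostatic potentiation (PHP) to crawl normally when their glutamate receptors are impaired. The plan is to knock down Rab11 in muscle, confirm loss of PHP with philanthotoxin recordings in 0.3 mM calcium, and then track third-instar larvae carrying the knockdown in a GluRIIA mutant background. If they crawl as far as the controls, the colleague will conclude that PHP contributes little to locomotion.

The behavioral conclusion depends on these larvae lacking PHP while they crawl, and the planned recordings cannot establish that. Muscle knockdown of Rab11 blocks PHP at 0.3 mM calcium, but compensation returns at a roughly physiological 1.5 mM. Calcium is the likely reason, since Pi3K68D mutants in the same pathway recover with the method unchanged, although for the knockdown an accompanying switch to voltage clamp could contribute. Normal crawling might therefore come from animals whose synapses are compensating.

Any line intended for tracking should first be recorded at both 0.3 and 1.5 mM, using HL3 with 10 mM magnesium and two-electrode voltage clamp throughout. Test the line and its control with and without the GluRIIA mutation, because that is the challenge the crawling animals will face. Divide mean evoked by mean miniature amplitude, and ask whether GluRIIA raises this quantal content within each line and concentration.

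The colleague should drop Rab11 knockdown as the PHP-free condition and use a genotype that fails at both concentrations while its controls compensate.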